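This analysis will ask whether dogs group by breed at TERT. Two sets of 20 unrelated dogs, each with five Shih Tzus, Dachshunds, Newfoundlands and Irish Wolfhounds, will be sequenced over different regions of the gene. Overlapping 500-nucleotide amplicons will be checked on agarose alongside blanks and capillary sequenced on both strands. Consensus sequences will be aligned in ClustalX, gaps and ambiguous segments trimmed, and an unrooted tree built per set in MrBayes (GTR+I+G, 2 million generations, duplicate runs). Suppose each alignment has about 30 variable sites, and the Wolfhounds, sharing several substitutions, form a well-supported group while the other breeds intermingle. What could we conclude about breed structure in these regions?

For the bench work to create this pattern, some step would have to give Wolfhounds the same false bases repeatedly. Polymerase errors are scattered and mostly disappear in direct sequencing of the pooled product. Gel stain and ultraviolet light touch only the aliquot you check, and dye artefacts rarely agree on both strands. Carryover could make samples look alike, but it would have to dominate several amplicons, follow breed and escape the blanks. None of these is a likely source of several shared substitutions.

PCR can also select between alleles. TERT has GC-rich stretches, and a variant under a primer can make a heterozygote look homozygous. That could affect an occasional amplicon, but overlapping reads expose many such variants, and it would take repeated, breed-specific dropout to build the group across two regions in different dogs.

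The step most likely to lose real information is making and trimming the consensus. Each dog has two haplotypes, and heterozygous positions are either treated as uncertain or discarded. Together with recombination and only about 30 variable sites, that can blur modest differences among breeds. It is unlikely to invent substitutions shared by Wolfhounds, though it does mean you should read the tree as a summary of similarity, with somewhat optimistic support values.

You could conclude that the sampled Irish Wolfhounds are distinct and relatively uniform in these TERT regions, while Shih Tzus, Dachshunds and Newfoundlands show no resolved separation. Seeing this in both sets would be good corroboration, although the regions are linked. The likeliest explanation is that founder effects and drift made one haplotype, or a few related ones, common in Wolfhounds, while the others retain shared ancestral variation. The intermingling does not rule out allele-frequency differences, and the Wolfhound group alone does not show selection on TERT or a link to size or lifespan.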